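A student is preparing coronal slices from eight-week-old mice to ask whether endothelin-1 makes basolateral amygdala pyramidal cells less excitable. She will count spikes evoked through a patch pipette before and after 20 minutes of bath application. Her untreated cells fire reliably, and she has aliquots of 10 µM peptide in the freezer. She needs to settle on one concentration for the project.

The choice follows from what can change a spike count. Endothelin-1 reaches the neuron, but it also reaches blood vessels, which remain contractile after slicing. Their constriction disturbs the recording, probably by shifting tissue against the pipette. As rough bookkeeping:

Observed change = neuronal response + drift with time + vascular disturbance.

Subtracting a vehicle control removes drift. It leaves the vascular term, because vehicle constricts nothing. An antagonist can remove the neuronal and vascular terms together, because vessels also carry endothelin receptors. Neither comparison isolates the neuron.

The vascular term must therefore be made negligible through the dose. At 1 nM and above, vessels narrow, recordings deteriorate and spikes disappear. Near 200 pM, recordings can last beyond half an hour and firing is only partly reduced. This leads to the following procedure.

1. Dilute the 10 µM stock tenfold twice to reach 100 nM. The volume to add equals target concentration × bath volume ÷ 100 nM, so 50 mL needs 25, 50 or 100 µL for 50, 100 or 200 pM.
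2. Give each dose to a fresh slice, imaging a large vessel near the cell before and during exposure. Go lower if it narrows or the tissue moves.
3. Adopt the highest dose at which vessels stay unchanged and series resistance remains within 15% of baseline for 30 minutes.
4. Obtain firing frequency and threshold current from 500 ms steps spanning 0 to 500 pA, with vehicle recordings on the same schedule. Strong steps should still evoke spikes.
5. Test ETB dependence at that dose by knockdown or blockade. Include the blocker alone, since BQ-788 can itself raise firing.

The boundary is only loosely known, and the interval from 200 pM to 1 nM is uncharacterized, so she needs the imaging step even if she goes straight to 200 pM.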